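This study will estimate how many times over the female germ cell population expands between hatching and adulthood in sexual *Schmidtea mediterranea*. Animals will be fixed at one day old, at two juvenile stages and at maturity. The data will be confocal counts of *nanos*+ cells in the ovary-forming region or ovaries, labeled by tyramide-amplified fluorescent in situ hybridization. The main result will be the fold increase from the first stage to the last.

The obvious calculation divides the mean adult *nanos* count by the mean hatchling count. However, about 60% of anteroventral *nanos*+ cells at one day lack detectable *piwi-1*, while adult ovaries have no similar surplus. The denominator would be roughly 2.5 times the double-positive count, making the expansion only about 40% of that calculated from double positives.

We will therefore stain for both transcripts. Several day-old animals will be scored first to establish the overlap, with each channel read independently. A stack will qualify only if neoblasts at the counting depth show distinct *piwi-1*. Juveniles will receive both probes as a precaution, and their overlap will be measured at each stage without applying the hatchling fraction. We will not require or substitute *klf4l*, since that would remove close to half of the double positives from the starting value.

Cells with *nanos* alone will be tabulated as unidentified at every age, so that the ratio can be recalculated. If they are numerous at one day, our first-choice estimate will be the mean adult double-positive count divided by the mean day-one double-positive count.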